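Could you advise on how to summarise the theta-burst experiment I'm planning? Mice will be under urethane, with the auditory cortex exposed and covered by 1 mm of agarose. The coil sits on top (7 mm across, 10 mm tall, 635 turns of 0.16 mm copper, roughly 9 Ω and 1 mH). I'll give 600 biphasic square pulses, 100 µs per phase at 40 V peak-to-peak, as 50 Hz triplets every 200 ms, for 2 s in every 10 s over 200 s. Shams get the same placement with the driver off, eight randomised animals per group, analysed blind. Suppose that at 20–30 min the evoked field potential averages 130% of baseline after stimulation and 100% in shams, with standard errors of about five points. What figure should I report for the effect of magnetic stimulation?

My first thought is heat, since an unpowered sham stays cool. The coil's time constant is about 110 µs, so at ±20 V the current peaks near 1.3 A and each pulse dissipates roughly 1.3 mJ. Six hundred pulses give about 0.8 J, averaging 4 mW. The resistance implies around 2 g of copper, which would warm by only about 1 °C with no losses at all. Across the agarose, with blood carrying heat away, I'd expect a few tenths of a degree at most in the cortex, gone well before 20 minutes. A lasting 30% change would need much more, so I can dismiss warming.

I also wonder about clicks, because this is auditory cortex. But the coil stores only about a millijoule, against hundreds of joules in a clinical stimulator. Any sound should be faint and is unlikely to produce sustained potentiation of this size under urethane.

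I'd therefore report that magnetic stimulation increased the evoked potential by 30 percentage points of baseline relative to sham at 20–30 minutes. The standard error of that difference is about 7 points, giving a 95% confidence interval of roughly 15 to 45 points with eight mice per group.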